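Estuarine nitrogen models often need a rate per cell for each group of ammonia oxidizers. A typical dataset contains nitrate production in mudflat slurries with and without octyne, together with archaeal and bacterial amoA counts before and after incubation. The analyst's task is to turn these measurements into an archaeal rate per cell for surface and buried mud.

Dividing the octyne rate by archaeal abundance is valid only if bacteria were silenced. In sediment they may keep working despite repeated doses, inflating the result by a different amount at each depth. Inspect the bacterial amoA counts first, because an increase under octyne while nitrate accumulates signals continued oxidation. Where this occurs, model nitrate and both populations across treatments, giving each mud its own fraction of surviving bacterial activity. Calculate the rate per cell from the fitted archaeal rate. An unchecked value should enter the estuary model only as a ceiling.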